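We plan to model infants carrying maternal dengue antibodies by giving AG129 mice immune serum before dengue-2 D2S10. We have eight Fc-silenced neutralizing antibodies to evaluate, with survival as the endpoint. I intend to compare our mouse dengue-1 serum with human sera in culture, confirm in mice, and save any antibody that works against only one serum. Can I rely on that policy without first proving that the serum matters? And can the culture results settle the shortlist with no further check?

Yes, you can rely on the policy. In this kind of mouse model, some Fc-silenced antibodies fail against one mouse serum yet protect against at least one human serum. The culture results do need confirmation in animals, because the cutoff is a tentative predictor and has not been validated for rejection.

1. Measure each antibody's neutralization. Titrate your mouse serum and two or three human sera, ideally also dengue-1-immune, on K562 cells to find each enhancement peak.

2. Incubate virus at MOI 0.1 with each serum at its peak dilution for 30–45 minutes at 37°C. Add antibody in twofold dilutions from 2,000 ng/mL for another 30–45 minutes. Infect the cells, wash after 2 hours and read at 48 hours.

3. Rank on both neutralization and suppression of enhancement. Count infection below about half the serum-only level at 1,000 ng/mL as a pass.

4. Before dropping anything, retest it at 1,000 ng/mL beside a strong candidate and a nonbinding control, at every serum's peak and threefold either side. Keep it if it passes anywhere the control fails, and then try screening with several sera matched for enhancing strength. Give it low priority if it fails throughout while the strong candidate passes.

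5. Give mice 25 µL of mouse dengue-1-immune or 200 µL of human dengue-4-immune serum intraperitoneally. After 24 hours, give an otherwise sublethal 10^5 PFU of D2S10 intravenously, followed 24 hours later by 20 µg of antibody by the same route. Include nonimmune-serum and nonbinding-antibody groups.

The human serum at that dose may just be the easier challenge, since even a weak neutralizer protects against it. Nobody yet knows which serum predicts benefit in infants or other patients. Advance those of your eight that protect against both, and keep the ones with split results in reserve.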